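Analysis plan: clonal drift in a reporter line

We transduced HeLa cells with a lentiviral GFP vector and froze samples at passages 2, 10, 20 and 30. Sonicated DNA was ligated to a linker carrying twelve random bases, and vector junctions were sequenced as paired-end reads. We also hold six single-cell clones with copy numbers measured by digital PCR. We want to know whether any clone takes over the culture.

The customary pipeline would run BLAT at 95% identity and count shear lengths. Both steps could conceal a takeover. A clone's reads share one flank, so a local difference from the reference can disqualify nearly all of them together. Large clones also exhaust the available lengths and read low even after statistical correction.

We will therefore save the random bases as unique molecular identifiers (UMIs) and align with BWA-MEM without a whole-read identity cutoff. Reads must match the first three genomic bases exactly and have at least 60 aligned bases. Repeat-overlapping reads will need high mapping quality, and ambiguous hits will be reported separately. After merging positions within seven bases, we will divide each site's distinct UMIs by the total across sites.

These failures are documented in only one cell line, so our controls will decide the settings. Each clone with k copies should show k major sites near 1/k. We will also dilute a single-copy clone into polyclonal DNA across 0–100%, minimize mean squared error, and freeze the settings for all passages.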